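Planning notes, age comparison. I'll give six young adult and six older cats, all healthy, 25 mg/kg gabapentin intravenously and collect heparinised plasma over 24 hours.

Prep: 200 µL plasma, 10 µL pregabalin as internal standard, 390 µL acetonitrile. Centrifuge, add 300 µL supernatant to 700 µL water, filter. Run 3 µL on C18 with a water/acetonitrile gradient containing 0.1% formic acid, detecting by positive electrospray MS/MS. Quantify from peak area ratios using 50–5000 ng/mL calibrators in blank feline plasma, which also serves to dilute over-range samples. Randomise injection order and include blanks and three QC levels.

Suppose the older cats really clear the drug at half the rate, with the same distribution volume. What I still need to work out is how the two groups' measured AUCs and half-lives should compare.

Following the drug from the syringe onwards, the whole dose enters the circulation, binds very little to plasma protein and leaves mainly through the kidneys. Some stays with the blood cells when you spin, but that is already part of what plasma clearance and distribution volume mean. Gabapentin can cyclise to its lactam, which your transition would miss, but this is slow in chilled or frozen plasma and under your mild preparation conditions.

The next place to lose it is the protein pellet or the filter. A small, very soluble zwitterion should stay dissolved in 65% acetonitrile and has little affinity for ordinary filters. Pregabalin is added beforehand, so the supernatant you leave behind doesn't alter the ratio, and the calibrators share any small losses. The final extract is about 20% acetonitrile, which is unlikely to distort peaks much at 3 µL.

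At the electrospray source, older cats' plasma could contain more retained solutes that suppress ionisation. To hide a twofold AUC difference, these would have to halve gabapentin's response relative to pregabalin's. That is implausible in healthy animals with tenfold-diluted plasma and a similar internal standard eluting nearby. The high samples, which supply most of the AUC, are also diluted in the calibrators' own matrix.

Taking rough values of 0.7 L/kg and a three-hour half-life, young cats would start near 35,000 ng/mL and reach about 140 ng/mL at 24 hours, against about 2,200 ng/mL in older cats. Early samples will need roughly ten- to twentyfold dilution, and both terminal phases should be measurable.

You should therefore see about twice the AUC extrapolated to infinity and twice the terminal half-life in the older cats, with similar initial concentrations. The 0–24 hour AUC ratio will be slightly lower, roughly 1.9, because more of their exposure falls after the last sample.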